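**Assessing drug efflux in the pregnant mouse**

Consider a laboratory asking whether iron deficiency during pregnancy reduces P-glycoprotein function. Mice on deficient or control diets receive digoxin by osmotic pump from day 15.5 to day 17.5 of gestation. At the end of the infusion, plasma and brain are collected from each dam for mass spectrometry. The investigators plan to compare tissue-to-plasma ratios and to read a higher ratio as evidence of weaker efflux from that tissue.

The suitability of a probe depends on the barrier it must cross. Digoxin is insensitive when the endpoint is transfer to the mouse fetus, apparently because gap junctions between the placenta's two syncytial layers carry it past P-glycoprotein. Here the sampled tissue is maternal brain. Its barrier is a single endothelial layer with the pump facing the blood, and no equivalent detour exists. Digoxin is a sound choice, and the work should proceed as planned.

1. Confirm that plasma concentrations have levelled off and, with an additional collection time, that the brain ratio is stable.

2. Flush blood from the brain or correct for its vascular content. Brain digoxin is normally low, so residual blood can distort the result.

3. Assay both samples against standards prepared in the matching matrix, and divide brain concentration by plasma concentration for each dam. Digoxin's low protein binding and limited metabolism make this ratio straightforward to interpret.

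4. Divide the deficient group's mean ratio by the control mean, and report this fold change with a confidence interval.

5. Compare it with the expected value, R/[1 + a(R − 1)], in which R is the knockout-to-wild-type ratio and a is the remaining fraction of activity. For brain digoxin, R is roughly 40. Losing half the activity should therefore about double the ratio, and losing nine tenths should raise it about eightfold.

6. Support the attribution with knockout or inhibitor controls where possible. A diet effect that works through P-glycoprotein should largely disappear when the pump is absent or fully blocked.

With these ordinary checks satisfied, a higher ratio in deficient dams can be read as reduced P-glycoprotein function at the maternal blood-brain barrier.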